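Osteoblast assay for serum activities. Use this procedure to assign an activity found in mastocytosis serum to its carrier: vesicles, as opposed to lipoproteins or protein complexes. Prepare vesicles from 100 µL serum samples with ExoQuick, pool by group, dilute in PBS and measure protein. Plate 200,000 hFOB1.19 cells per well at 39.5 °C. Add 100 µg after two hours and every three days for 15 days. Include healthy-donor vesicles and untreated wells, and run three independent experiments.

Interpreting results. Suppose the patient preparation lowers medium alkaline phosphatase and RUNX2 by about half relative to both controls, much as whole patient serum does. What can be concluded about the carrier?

Assigning a carrier requires a step that separates the candidates, so the question is what ends up in the pellet. ExoQuick is a polymer precipitant that brings down large particles and poorly soluble proteins with little selectivity. From serum it collects vesicles together with lipoproteins, immune complexes, other protein assemblies and some albumin. This is a large effect: lipoproteins outnumber serum vesicles by several orders of magnitude, and most of your 100 µg dose is likely to be non-vesicular protein. An inhibitor on any of the three proposed carriers could therefore halve alkaline phosphatase and RUNX2.

The controls can't distinguish these possibilities. Healthy-donor material shows that something differs in the patient preparation, but disease can alter lipoproteins and protein complexes as well as vesicles. The resemblance to whole serum is also expected whichever carrier was precipitated.

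Residual polymer could itself affect the cells, but it should be broadly similar in both preparations, provided their protein yields are comparable. It is an unlikely explanation for a twofold reduction seen only with patient material.

You can conclude that mastocytosis serum contains an ExoQuick-precipitable activity that lowers these osteoblast markers, but its carrier remains unidentified. To assign it, fractionate serum by size exclusion followed by an iodixanol density gradient, since vesicles overlap with large lipoproteins in size and with HDL in density. Assay all fractions at equal serum-equivalent doses, tracking CD9 or CD63, ApoB, ApoA-I, albumin and IgG. Vesicles would be supported if activity follows their markers, disappears on vesicle immunodepletion and survives lipoprotein depletion. Simply finding vesicles or their markers in the present pellet would not show that they carry the activity.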